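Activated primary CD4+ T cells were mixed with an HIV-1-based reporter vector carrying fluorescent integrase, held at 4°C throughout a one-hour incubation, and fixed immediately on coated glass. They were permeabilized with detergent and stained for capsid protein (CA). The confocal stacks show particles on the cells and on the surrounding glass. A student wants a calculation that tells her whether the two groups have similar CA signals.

Begin with what produces the light. After background subtraction, a spot's mean intensity is approximately I = k × N × a. Here N is the amount of CA, a is the fraction accessible to antibody, and k collects the staining and imaging factors. Dividing by a reference cancels k, but the ratio tracks CA only if a is similar in both groups.

That condition fails inside nuclei, where the host protein CPSF6 coats capsids and lowers a, imitating a loss of CA. Restoring access in primary CD4+ T cells or SupT1 takes PF74 before fixation and methanol afterward. Either is enough in HeLa-derived cells, and other cell types need their own tests. Because PF74 can also open and move capsids, it should be used only where needed.

These cells stayed at 4°C until fixation. Particles bind at that temperature but do not fuse, so none has entered a nucleus or acquired CPSF6. Both groups are whole virions permeabilized in the same way. Thus a cancels too, and the ordinary analysis applies to the existing images.

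1. Segment particles in three dimensions from the integrase channel, so that selection does not depend on CA brightness.
2. Classify each as cell-bound or glass-bound, using the same segmentation settings for both.
3. Measure mean CA intensity within each outline and subtract local background to obtain I.
4. Average I over the glass-bound particles on that coverslip to obtain G.
5. Calculate R = I / G for each cell-bound particle, and compare its distribution with that of the glass-bound particles scaled in the same way.

Similar CA signals give an average R near 1. Unusually high values may come from several particles sharing one confocal spot, and brightness does not establish that a capsid is intact. The student can proceed with her detergent stain as it stands.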